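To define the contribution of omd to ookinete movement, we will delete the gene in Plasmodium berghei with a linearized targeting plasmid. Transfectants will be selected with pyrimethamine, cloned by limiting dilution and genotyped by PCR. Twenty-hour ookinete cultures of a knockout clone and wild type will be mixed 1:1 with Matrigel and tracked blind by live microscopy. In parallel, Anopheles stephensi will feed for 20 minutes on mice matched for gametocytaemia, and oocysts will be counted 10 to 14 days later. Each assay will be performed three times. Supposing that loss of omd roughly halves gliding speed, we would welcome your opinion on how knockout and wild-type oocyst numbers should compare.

The knockout should produce fewer oocysts than wild type, probably substantially fewer, although halving speed does not imply exactly half the count or a complete block.

Ookinetes must glide out of the blood meal and cross the peritrophic matrix and midgut epithelium before forming oocysts. Slower parasites spend longer exposed to digestive enzymes and immune attack, so fewer should arrive. Survival need not scale linearly with speed in Matrigel, and the feeds will have to establish the size of the reduction.

A single clone could carry an unrelated defect acquired during transfection or passage. The most familiar such defect, reduced gametocyte production, is largely covered by matching gametocytaemia, and a serious loss of fertility would be evident as a shortage of mature ookinetes in the twenty-hour cultures. A hidden defect acting later is less likely and would lower counts further. Given the premise that loss of omd itself slows gliding, clonal variation is therefore no reason to expect a different direction of effect, although assigning the entire reduction to omd would rest more firmly on a second clone or complementation.

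Oocyst counts are strongly overdispersed, so compare them with a negative binomial model that accounts for the three replicate feeds, and report infection prevalence too. Expect the clearest decrease in oocysts per midgut, since prevalence may remain high if wild-type infections are heavy.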